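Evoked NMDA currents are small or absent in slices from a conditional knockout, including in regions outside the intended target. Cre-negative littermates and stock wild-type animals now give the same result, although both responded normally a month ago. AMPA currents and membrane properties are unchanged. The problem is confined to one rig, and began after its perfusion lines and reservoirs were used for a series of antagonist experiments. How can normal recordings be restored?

Antagonist carryover is the likely cause, especially if MK-801 was used, since it clings to plastic and washes out poorly. Replace the tubing, reservoirs, bubblers, valves and slice anchor. Clean the chamber, inline heater and objective tip with 70% ethanol where compatible, then flush thoroughly with distilled water.

Make fresh ACSF in clean glassware and test new wild-type slices, as exposed ones may stay blocked. Record at +40 mV with NBQX and picrotoxin, alongside slices from the same animal on a working rig.

If currents remain small, bypass the heater and manifold with a temporary gravity line, then swap solutions and internal between rigs to isolate the source. Keep dedicated antagonist lines afterward, and repeat the knockout recordings made since the problem began.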